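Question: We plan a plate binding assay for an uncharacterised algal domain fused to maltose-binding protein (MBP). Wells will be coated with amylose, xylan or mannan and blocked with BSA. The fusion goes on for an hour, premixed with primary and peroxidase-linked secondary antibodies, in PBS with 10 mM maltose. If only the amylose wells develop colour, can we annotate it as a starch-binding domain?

Best answer: Your inference assumes that a small free ligand will keep the tag off a surface covered in longer versions of that ligand. Being far above the Kd only tells you that the site is filled when nothing else is on offer. A coating that binds more tightly can still capture some protein, probably more so when antibodies tie several copies together.

Amylose is an MBP ligand, whereas xylan and mannan aren't. Incomplete blocking would therefore give exactly your pattern, even with an inert domain.

On glycan arrays, MBP can stay on maltotriose and longer chains in 10 mM maltose, some 10,000 times the Kd. Maltotriose, with about six times the affinity, removes that binding. For plates this is a suspicion, so test MBP alone at the same molarity and with the same antibodies. Compare no sugar, your maltose buffer, and 10 mM maltotriose followed by washes containing 1 mM. Colour that survives maltose would implicate the tag, and should fade with maltotriose. Since maltotriose may block a true starch-binding domain too, base the annotation on a version without MBP.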